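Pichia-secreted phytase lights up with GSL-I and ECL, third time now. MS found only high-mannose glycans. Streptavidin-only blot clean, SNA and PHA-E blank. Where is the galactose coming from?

There probably isn't any. Ordinary Pichia doesn't galactosylate its glycans, and your MS agrees. ECL and GSL-I can bind high-mannose yeast glycoproteins, even with other lectins blank. Mannose cross-reaction is plausible but unproven, and the binding isn't seen everywhere, so check yours.

Try Endo H beside a mock digest. Signal that disappears implicates the high-mannose glycans. Signal that stays put while the phytase shifts suggests a contaminant, perhaps from peptone, so repurify or use defined medium.

If it moves with the phytase, test for nonspecific binding to a heavily loaded band. Preincubate ECL with 200 mM lactose and GSL-I with 200 mM galactose for 30 minutes, keeping the sugar present during probing. Include asialofetuin and mouse laminin as their respective positives. If the controls vanish but your band stays, it's an artefact, so drop to about 0.5 µg protein and 0.5 µg/mL lectin. If sugar removes it, that alone doesn't prove galactose, so get monosaccharide analysis, since N-glycan MS misses O-glycans.

Don't use this phytase as a negative control for either lectin.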